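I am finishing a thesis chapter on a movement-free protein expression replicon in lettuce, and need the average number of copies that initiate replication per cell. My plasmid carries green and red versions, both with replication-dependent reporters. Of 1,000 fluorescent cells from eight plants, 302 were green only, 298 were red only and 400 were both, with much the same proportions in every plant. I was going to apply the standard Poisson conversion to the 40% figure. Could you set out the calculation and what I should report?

Your planned conversion is appropriate. It goes wrong when one colour supplies most of the founders, which can happen even on a shared plasmid and shows up as unequal single-colour classes. Yours are 302 and 298, and the balance holds plant by plant, so equal shares describe your data well.

1. Use fluorescent cells as the denominator. This gives a double-positive fraction of f = 400/1,000 = 0.40. You do not need to count dark cells, because the formula already allows for their exclusion.

2. Convert it with λ = 4 artanh(f), which is the same as 2 ln((1 + f)/(1 − f)). Your Poisson mean is about 1.7 founders per cell.

3. Calculate the mean among cells that actually fluoresce, λ/(1 − exp(−λ)), which is about 2.1. Label the two means clearly, since the first includes cells with no founder.

4. Obtain intervals by drawing eight plants with replacement, pooling their counts and repeating the calculation a few thousand times. Take the 2.5th and 97.5th percentiles. Plants are the right unit because cells within one share their growth and infiltration history.

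5. If the chapter claims that the number reflects a limit on starting replication, support that with the usual delivery controls. Check co-expression of non-replicating reporters, compare your linked construct with separate plasmids, and vary the inoculum tenfold. High co-expression and a steady λ would argue that delivery is not the constraint.

6. Report the three counts, f, both means and their intervals. State that the matching single-colour counts support a green share of one half.

In your methods, note that the model assumes independent, Poisson-distributed founders and no movement between cells. It includes only lineages that became bright enough to score. Describe the result as about two founders per fluorescent cell on average, bearing in mind that individual cells can have more.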